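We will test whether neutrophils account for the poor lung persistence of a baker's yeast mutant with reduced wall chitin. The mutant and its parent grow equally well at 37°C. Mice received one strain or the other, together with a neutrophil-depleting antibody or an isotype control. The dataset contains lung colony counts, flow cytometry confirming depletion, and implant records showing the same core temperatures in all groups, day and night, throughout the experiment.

Rescue can mislead when a treatment cools mice, as cyclophosphamide can by about 1°C, sparing a heat-sensitive mutant the nightly peak near 38°C. Our groups had matching temperatures around the clock, so cooling cannot explain a rescue, and the standard analysis applies.

We will model log10 burden using strain, treatment and their interaction. For each treatment, we will report mean log10 parent burden minus mean log10 mutant burden, with a confidence interval. A smaller deficit after depletion will be read as evidence that neutrophils contribute to the mutant's poor persistence.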